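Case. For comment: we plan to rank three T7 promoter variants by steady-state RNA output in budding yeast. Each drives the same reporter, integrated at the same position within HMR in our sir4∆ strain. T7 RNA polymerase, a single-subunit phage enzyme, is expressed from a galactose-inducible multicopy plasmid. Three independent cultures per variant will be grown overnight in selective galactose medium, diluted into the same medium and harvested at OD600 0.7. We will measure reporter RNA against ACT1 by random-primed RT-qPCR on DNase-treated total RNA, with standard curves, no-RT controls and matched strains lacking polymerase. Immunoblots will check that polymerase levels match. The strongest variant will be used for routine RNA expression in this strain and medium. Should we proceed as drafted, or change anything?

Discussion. What could make the variant with the most measured RNA the wrong one to use? The location catches my eye first, because HMR is normally silenced and could restrict polymerase access. But Sir4 is essential to that silencing, and it is deleted here. Any remaining chromatin effects belong to the same site where the winner will be used.

Opening the locus does raise a different possibility. We are counting reporter RNA as T7 product, yet host polymerase II could transcribe through it from nearby or cryptic promoters, and random priming would detect either strand. Capped host transcripts might even outlast uncapped T7 transcripts and dominate the signal. That is a credible mechanism, but the matched strains lacking polymerase measure this background for each variant. The no-RT controls likewise cover surviving genomic DNA.

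Next, RNA abundance might not track initiation strength. Variants that alter the first transcribed bases could change stability, and abundant polymerase could push all three towards a common ceiling. Those would be real objections if we wanted intrinsic promoter strengths. We want steady-state RNA in this strain and medium, so a stability advantage counts, and a tie would simply mean that either variant will do. Poor translation of uncapped RNA is irrelevant to that aim, and random priming avoids needing a poly(A) tail.

Multicopy plasmids vary between cells, and prolonged induction could select for low polymerase expression, particularly with the most active promoter. However, selection maintains the plasmid, independent cultures reveal the scatter, and the immunoblots would expose a systematic difference. Could heavy transcription shift ACT1 instead? A single integrated reporter seems unlikely to burden the variants differently enough to reverse a useful gap, especially with comparable polymerase levels and harvest density. The standard curves take care of amplification efficiency.

I'm confident that the design measures the quantity we care about under the conditions in which we will use it, and the plausible artefacts already have controls. We should proceed as drafted.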